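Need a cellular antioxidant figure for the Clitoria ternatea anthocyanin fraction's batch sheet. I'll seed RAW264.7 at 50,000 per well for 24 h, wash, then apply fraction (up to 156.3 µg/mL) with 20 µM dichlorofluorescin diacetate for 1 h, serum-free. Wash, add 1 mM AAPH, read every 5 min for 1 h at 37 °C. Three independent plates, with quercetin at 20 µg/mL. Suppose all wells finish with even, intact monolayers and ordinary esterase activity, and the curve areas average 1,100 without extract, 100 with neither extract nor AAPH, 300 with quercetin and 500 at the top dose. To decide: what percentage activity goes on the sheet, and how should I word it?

Put 60% on the sheet, worded as follows: "Cellular antioxidant activity was 60% at 156.3 µg/mL, measured as inhibition of AAPH-induced dichlorofluorescin oxidation in RAW264.7 cells (1 h pretreatment, 1 mM AAPH, blank-corrected area under the 60 min fluorescence curve, mean of three independent plates). Quercetin at 20 µg/mL gave 80%."

The wells with neither extract nor AAPH set the baseline, so 100 comes off every area. That leaves 1,000 for the oxidant control, 400 for the top dose and 200 for quercetin. Activity is 100 × (1 − 400/1,000) = 60% for the fraction and 100 × (1 − 200/1,000) = 80% for quercetin. Calculate each plate against its own controls and add the standard deviation of the three values.

Could the lower fluorescence just mean that the fraction harmed the cells? Dead or detached cells would activate and retain less probe, which would look like protection. Explaining a 60% fall that way would take substantial cell loss, leakage or esterase failure. Exposure lasts only an hour, and the wells finish with even, intact monolayers and ordinary esterase activity, so toxicity is not a credible explanation here.

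Keep the concentration beside the percentage, since the figure applies to that dose under these assay conditions. The quercetin result shows that the assay responded properly and gives a reference for comparing later batches.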